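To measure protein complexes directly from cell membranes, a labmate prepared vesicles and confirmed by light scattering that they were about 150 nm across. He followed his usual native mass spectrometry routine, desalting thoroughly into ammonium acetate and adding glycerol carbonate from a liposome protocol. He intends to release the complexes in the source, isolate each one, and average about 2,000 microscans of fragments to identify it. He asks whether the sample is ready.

Prepare a fresh aliquot with 5% (v/v) ordinary glycerol in place of the glycerol carbonate. Use 500 mM ammonium acetate and approximately 300 μg/mL total protein, and make sure the glycerol is present after the last desalting step.

The strength of a supercharger should follow the amount of lipid it must help disperse. Glycerol carbonate is a strong agent suited to synthetic liposomes, and cell-derived membranes can carry around twenty times less lipid per protein. Their greater difficulty is clumping, which threatens the steady spray that such long averaging demands. Although glycerol is usually washed out before native measurements, here it both keeps the membranes stable and supplies the modest extra charge needed for ejection.

Judge the change against a glycerol-free aliquot, holding emitter size, position and all voltages constant. With the collision cell at only about 5 V, count the resolved complexes and watch whether the signal survives the whole run. Apply those same tests to any concentration change, since 5% is not an established optimum and its advantage over stronger agents has not been directly tested.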